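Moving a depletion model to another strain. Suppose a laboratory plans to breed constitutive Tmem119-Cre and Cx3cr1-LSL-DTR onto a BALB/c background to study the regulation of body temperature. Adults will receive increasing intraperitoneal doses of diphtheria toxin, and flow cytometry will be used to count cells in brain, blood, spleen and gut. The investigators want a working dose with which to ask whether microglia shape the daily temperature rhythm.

A dose chosen this way should be expected to affect the lung. In young adult C57BL/6 mice of this cross, a single 50 ng injection depletes lung interstitial macrophages within a day, while microglia and splenic and gut macrophages are spared. A 500 ng injection reduces microglia by day 3 and also depletes interstitial macrophages and some lung monocytes. The thresholds in BALB/c need checking, as follows.

1. Give the intended dose to one group and 50 ng to another, each with toxin-treated, receptor-negative littermates. The low-dose comparison is a starting point whose reliability as a control is still open.
2. At 24 hours, count lung interstitial macrophages as CD11b-positive, CD64-positive cells. Tally CD64-negative monocytes and CD11c-high alveolar macrophages separately. Do not delay, for in C57BL/6 the loss after 50 ng is gone by day 7.
3. Count Cx3cr1-expressing cells in organs relevant to temperature, such as brown fat, even where Cre is not currently expressed. Losses there require separate controls. If all peripheral counts match littermates, confirm this throughout the recording period and proceed.
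4. Verify intact microglia in the low-dose group on day 3 and at the endpoint, and confirm endpoint loss at the working dose.
5. Record temperature in every group. A receptor-dependent change at 50 ng, with microglia intact, does not require their loss. Nor does it establish a lung origin, since Kupffer cell numbers and serum Ccl2 also rise in the original strain. A change restricted to the higher dose may still stem from monocyte loss or greater or more prolonged lung depletion.

Why are the lung cells so vulnerable? They actively express both Tmem119 and Cx3cr1. That is the likely explanation, although earlier recombination combined with high Cx3cr1 might be enough. The weaker response of microglia remains unexplained, and cell counts cannot decide these questions. The procedure is the same whichever account is right. Plan for lung loss, include the 50 ng group, and validate a more selective method first if the conclusion depends on losing microglia alone.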